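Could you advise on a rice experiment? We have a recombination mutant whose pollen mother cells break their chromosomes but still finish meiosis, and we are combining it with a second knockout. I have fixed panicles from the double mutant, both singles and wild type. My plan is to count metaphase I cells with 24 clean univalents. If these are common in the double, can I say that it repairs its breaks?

Add anaphase II, when sisters have separated, before saying so. In male Arabidopsis mnd1 dmc1, many first-division cells look unbroken, but nearly all second-division cells carry fragments. That gap isn't established for rice, so check for it. In the same plants, compare the fraction of fragmented cells at metaphase I to anaphase I with the fraction at anaphase II, alongside your controls. A clear rise means that your univalent count overstates rescue. Claim repair only if breaks formed and anaphase II is free of fragments and chromatid links.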